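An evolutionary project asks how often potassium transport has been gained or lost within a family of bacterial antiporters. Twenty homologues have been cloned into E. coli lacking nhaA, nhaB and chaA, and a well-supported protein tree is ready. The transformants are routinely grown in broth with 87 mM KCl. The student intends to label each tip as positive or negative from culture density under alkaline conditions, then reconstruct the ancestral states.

Careless tip labels would create gains and losses that never happened. Consider how each label arises.

A culture grows when the host's protection plus the clone's contribution meets the alkaline challenge. Growth therefore identifies an active clone only when:

host protection < challenge ≤ host protection + clone contribution.

Adding 87 mM KCl raises host protection enough to break the first inequality at pH 8.0, so inactive clones grow. Raising the challenge to pH 8.5 restores it but can break the second, so active clones fail.

The remaining option is to lower host protection. Omit KCl and hold pH 8.0 with 100 mM HEPES–Tris, using no sodium or potassium salts or hydroxides. Tryptone (10 g/L) and yeast extract (5 g/L) provide sufficient potassium for rescue. Allow for lag by reading OD600 after 24 hours at 37 °C.

Support for these settings is narrow, so verify both inequalities. Empty-vector and Na⁺(Li⁺)-only controls must fail while a known K⁺/H⁺ antiporter rescues, and all must grow at pH 7.0. Before reconstructing ancestors, confirm positives in vesicles and retest negatives with KCl for low-affinity transport.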